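**Sensitising budding yeast to araA and araC**

In haploid W303 budding yeast on defined medium without thiamine, human adenosine kinase (ADK) plus human deoxycytidine kinase (DCK) sensitises cells to vidarabine (araA) and cytarabine (araC) without a foreign transporter. If you want few foreign genes, copying the transporter-plus-kinase design of thymidine-labelling strains spends one on a transporter, hENT1, that sensitisation does not require.

Ordinary yeast has too little kinase activity to activate these drugs, and native uptake admits enough for the added kinases to act. Whether hENT1 increases sensitivity further is not established.

One way to supply the kinases is a single construct integrated at LEU2, with ADK between the TEF1 promoter and CYC1 terminator, and DCK between the ADH1 promoter and terminator. Defined medium without thiamine and adenine works for drug assays, provided your strains make their own adenine and you supply everything else they need, including uracil or leucine. Thiamine may compete with araA for uptake, although omitting thiamine or adenine is not known to be necessary.

In W303 carrying both kinases plus hENT1 and thymidine kinase, losing Pol δ proofreading strongly sensitises cells to 10 μM of either drug. Losing Pol ε proofreading adds to that sensitivity, but on its own only begins to matter near 20 μM. Those doses are not established for comparing mutants with ADK and DCK alone, so calibrate your own. Spot threefold dilutions of a transgene-free control, the ADK plus DCK parent and its Pol δ proofreading mutant on DMSO and about 10–400 μM of each drug, and follow growth for five days. If no dose separates mutant from parent, confirm kinase expression, then try adding hENT1 and retest. Run the same check in other backgrounds or media.

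When comparing mutants, blot for both kinases, because unequal expression can mimic a replication phenotype. Gemcitabine offers a specificity control, since it inhibits proofreading mutants and their parent equally in the four-gene background.

The usual hENT1 plus thymidine kinase design remains right for BrdU or EdU labelling, and a panel already carrying all four genes needs no rebuilding. For a new araA and araC panel with few foreign genes, integrate ADK and DCK. Work at a dose that spares the parent but inhibits its Pol δ proofreading mutant, and include a higher dose to look for weaker phenotypes.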